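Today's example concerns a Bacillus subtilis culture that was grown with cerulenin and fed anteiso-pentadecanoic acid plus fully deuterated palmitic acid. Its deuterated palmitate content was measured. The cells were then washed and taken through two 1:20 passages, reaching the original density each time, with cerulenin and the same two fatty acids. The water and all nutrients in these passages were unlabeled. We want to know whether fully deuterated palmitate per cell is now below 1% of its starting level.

Numbers like these arise because growing cells share existing molecules among their descendants. That arithmetic can mislead when you are clearing native fatty acids, which an incompletely blocked cell might replenish. There you need GC/MS at every passage and an inhibitor control without fatty acids.

But notice our medium: everything is unlabeled. These cells cannot make fully deuterated palmitate, however leaky the block. So use ordinary dilution. One twentieth squared is 0.25%, and any breakdown would only lower it. Yes, we are below 1%.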